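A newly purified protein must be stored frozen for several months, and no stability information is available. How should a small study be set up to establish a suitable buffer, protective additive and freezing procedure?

I would screen a few formulations by freeze-thaw stress, then confirm the best two in real storage. A good starting guess is 20 mM HEPES at pH 7.5, 150 mM NaCl and 10% sucrose, snap-frozen and kept at −80 °C.

1. Measure the fresh protein's activity, A280 after spinning, and aggregation by size exclusion or DLS as a baseline.
2. Choose two buffers, such as HEPES at pH 7.5 and histidine at pH 6.5, preferably a unit away from the pI. Avoid sodium phosphate, which acidifies on freezing. Add 0.5 mM TCEP if free cysteines need protecting.
3. Test each with no additive, 10% sucrose, 10% glycerol, and sucrose plus 0.01% polysorbate 20. Duplicate 50 µL aliquots at 1 mg/mL, tested after one and three cycles, take 1.6 mg.
4. Freeze in liquid nitrogen, thaw quickly in room-temperature water and mix. Compare with unfrozen controls, checking recovery and aggregation first, then activity on the best. Measure recovery by A280 after spinning, since steady scattering after thawing may only mean that aggregates have stopped growing.
5. With the best two, compare snap-freezing against simply placing tubes at −80 °C, then test stored aliquots at one week and one, three and six months.

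Pick the simplest condition that retains about 90% of activity and soluble protein without added aggregate, and store single-use aliquots. If all fail, try 50% glycerol at −20 °C, which stays liquid.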